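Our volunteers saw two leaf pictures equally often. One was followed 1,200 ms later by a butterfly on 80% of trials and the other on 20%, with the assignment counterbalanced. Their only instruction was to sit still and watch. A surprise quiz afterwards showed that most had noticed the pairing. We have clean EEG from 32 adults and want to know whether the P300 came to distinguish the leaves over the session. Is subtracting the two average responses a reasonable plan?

Yes, it is. That subtraction becomes hard to interpret when people must respond quickly to the target. They may know the rule yet get ready on only some trials, and the cue's P300 can follow that readiness. In such tasks you would compare cues at matched response times, and fast with slow trials for one cue. Labs have obtained mixed results there, so check it yourself if you ever add a button press.

Your volunteers only watched. They had no speeded response to prepare, so you can proceed as planned.

Fix a parieto-occipital electrode group and a window of about 300–600 ms after leaf onset. Average all clean trials for each leaf, whether or not a butterfly followed, since the window ends before it could appear. For each person, compute the 80% leaf's mean amplitude minus the 20% leaf's, separately for early and late blocks. Then estimate the late-minus-early change with a confidence interval across participants.

Because frequency is equal and the pictures are counterbalanced, a growing difference supports learned sensitivity to what the leaves predict. Report the quiz alongside it as your measure of explicit knowledge.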